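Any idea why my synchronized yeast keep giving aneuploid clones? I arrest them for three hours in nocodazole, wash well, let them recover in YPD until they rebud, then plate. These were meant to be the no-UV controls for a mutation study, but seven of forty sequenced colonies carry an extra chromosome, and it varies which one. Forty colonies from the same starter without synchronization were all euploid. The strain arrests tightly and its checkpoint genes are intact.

The nocodazole treatment itself is the likeliest cause. Without microtubules, kinetochores detach and the spindle poles collapse together. Reattachment after washout is slow, and even cells with an intact checkpoint can slip into anaphase before it finishes, so a tight arrest and rebudding don't guarantee accurate segregation. Both sisters also sometimes attach to the same pole and escape correction. Either would give a different extra chromosome in different clones. In a haploid, the partner that lost the chromosome dies, so you see only gains.

I would change the synchronization. If the strain is MATa and G1 suits your experiment, use alpha factor for about two hours, at roughly 5 µg/ml for BAR1 or 50 ng/ml for bar1 cells. If you need metaphase, deplete Cdc20 using MET3-CDC20 or a degron, which preserves the spindle. If you must keep nocodazole, use about 15 µg/ml for the shortest time that arrests, usually 90 to 120 minutes, and expect some aneuploids to remain, since cells can still slip during recovery.

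To confirm it, split one starter into DMSO, nocodazole and the alternative arrest, with identical handling. Compare plating efficiency and colony sizes first, then check chromosome copy number by shallow sequencing. Pick colonies regardless of size, since disomes often grow slowly.

Check read depth in any UV-treated clones synchronized this way too. Their chromosome gains can't simply be attributed to UV, and aneuploidy can itself raise mutation rates, so analyze those clones separately.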